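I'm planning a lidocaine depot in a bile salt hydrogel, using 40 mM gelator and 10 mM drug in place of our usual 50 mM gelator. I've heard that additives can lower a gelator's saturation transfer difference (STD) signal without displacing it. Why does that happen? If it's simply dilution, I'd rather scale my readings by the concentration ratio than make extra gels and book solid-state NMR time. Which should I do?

The cause is not known. In phenylalanine hydrogels with amino acid additives, gelator STD goes down whether the gel becomes stiffer, becomes softer or is unaffected. Dilution may contribute, and so might altered exchange at fibres with no fixed number of sites, but neither is a demonstrated explanation, and the behaviour is not established for bile salts or drugs. You have no basis for a scaling factor, so make the extra gels.

1. Prepare a drug-free control with 40 mM gelator. This matters most, as it measures what lowering the concentration does by itself. Age it and the mixture in D₂O for 24 hours.

2. Quantify dissolved gelator in each from solution proton integrals, with a coaxial standard and a 10-second recycle delay.

3. At 298 K, saturate for 0.25–6 seconds where only the network resonates. Choose a position well clear of the bile salt's upfield methyl peaks, and take the reference intensity I₀ at 40 ppm.

4. Calculate STD = (I₀ − Isat)/I₀ and fit STD(t) = STDmax[1 − exp(−kt)]. Use the initial slope, STDmax × k, which is less biased by relaxation and rebinding.

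5. Compare the gels. Slopes within about 10% let you put any fall from the 50 mM gel down to dilution or noise. If the mixture's slope is lower and more gelator is dissolved, test for softening. If it is lower with no more dissolved, net displacement is unlikely.

6. In that last case, run carbon-13 cross-polarisation magic angle spinning on wet gel, starting with 8.5 kHz spinning, 2 ms contact and a 20-second recycle delay. Broad lidocaine peaks plus STD similar to the gelator's support incorporation. Without those peaks, weak STD suggests surface contact and none suggests free drug. Check powder diffraction for separate crystals even if the peaks are broad.

7. Measure stiffness by rheology, since an incorporated additive need not stiffen a gel.

Make the 40 mM control first, and let that comparison decide the solid-state booking.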